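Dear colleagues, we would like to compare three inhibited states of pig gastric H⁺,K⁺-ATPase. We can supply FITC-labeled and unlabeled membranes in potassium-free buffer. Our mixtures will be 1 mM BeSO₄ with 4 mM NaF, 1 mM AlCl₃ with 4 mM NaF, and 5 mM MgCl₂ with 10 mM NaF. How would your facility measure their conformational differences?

If we used your label, each inhibitor would be in contact with the probe as well as the enzyme. Anything that weakens a probe can masquerade as a change in what it monitors. In worms, for instance, the sulfide donor GYY4137 seems to abolish superoxide, probably because it quenches the detecting dye.

Among your mixtures, aluminum fluoride is the troublesome one. Its large, apparently nonspecific quenching of FITC can overwhelm the genuine signal and suggest an exceptional conformation. Running unlabeled membranes or omitting fluoride won't expose this, as it takes dye and complex together.

We would therefore examine aluminum by radiolabeled antagonist binding or structural work. For the others, we would stir about 7 µg/mL labeled membranes at pH 7.0 and 37 °C, exciting at 495 nm and reading at 515 nm. True E2P phosphoenzyme, made with 5 mM MgCl₂ and 5 mM phosphate, should brighten by about 8%. Against that reference, in fresh cuvettes, expect beryllium fluoride to rise about 7% and magnesium fluoride to fall about 8%.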